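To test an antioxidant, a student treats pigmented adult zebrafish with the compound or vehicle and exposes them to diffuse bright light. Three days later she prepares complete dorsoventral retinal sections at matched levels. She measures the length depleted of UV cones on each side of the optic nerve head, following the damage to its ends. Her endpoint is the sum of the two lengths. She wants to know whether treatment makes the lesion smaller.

The zebrafish optic nerve head lies ventral to the middle of the retinal arc. When dorsal and ventral halves are compared, splitting at the nerve credits some ventral damage to the dorsal side, and the division must instead be made at half the arc length. Whether this affects a sum follows from how the lengths arise.

Measure position along the retina from its ventral margin. Let the lesion begin at a and end at b, and place a divider at any point c within it. The two recorded lengths are c − a and b − c, giving

Total = (c − a) + (b − c) = b − a.

The divider cancels. If it falls outside the lesion, one length is zero and the other is b − a, which gives the same total.

Because the student's endpoint is this total, her measurements serve as they stand. She should add the two lengths, average across sections within each fish, and compare treated fish with vehicle controls.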